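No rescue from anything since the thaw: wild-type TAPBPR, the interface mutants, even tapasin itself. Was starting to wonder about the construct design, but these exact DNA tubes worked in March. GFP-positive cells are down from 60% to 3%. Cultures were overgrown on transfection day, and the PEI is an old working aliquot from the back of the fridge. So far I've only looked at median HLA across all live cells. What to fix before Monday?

Fix the transfection and leave the constructs alone. With only 3% of cells transfected, the median of all live cells won't move even if rescue is perfect. Regate your existing files on GFP-positive cells today: if tapasin raises HLA there, the assay still works.

1. Get the cells back into log phase, since overgrowth alone can wreck PEI transfection. Split now, keep them below about 80% confluence, and seed the day before so they are 60 to 80% confluent and over 90% viable. Give a recent thaw two or three passages.
2. Replace the PEI, which can lose activity in the fridge. Use a fresh or frozen 1 mg/ml stock with your March recipe, or start with 2 µg DNA and 6 µg PEI per well of a six-well plate, complexed for 15 minutes in 200 µl serum-free medium.
3. Run a GFP pilot as soon as the cells recover, comparing old PEI, new PEI and a lipid reagent at 24 to 48 hours. If both PEIs work, it was the overgrowth. If only the lipid works, use that on Monday.
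4. If everything stays low, test for mycoplasma and thaw another vial. Starting one now would save you several days.

On Monday, include GFP with empty vector and GFP with tapasin, and read HLA within the GFP gate at 48 hours.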